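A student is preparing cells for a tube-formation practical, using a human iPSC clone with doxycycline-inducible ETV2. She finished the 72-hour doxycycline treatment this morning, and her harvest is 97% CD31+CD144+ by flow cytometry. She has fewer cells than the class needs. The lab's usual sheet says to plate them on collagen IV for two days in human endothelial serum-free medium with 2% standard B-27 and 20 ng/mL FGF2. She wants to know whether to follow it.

Question 1. When would standard B-27 be a poor choice for this clone?

Answer. It would be a poor choice while ETV2 alone is converting the pluripotent cells. Standard B-27 contains insulin, as do ITS and Advanced DMEM/F12, and insulin lowers purity during induction. That stage calls for a nearly confluent layer in plain DMEM/F12 with doxycycline.

Question 2. Does that concern apply to her next step?

Answer. No. Induction ended this morning, and nearly all her cells already carry both markers. The insulin restriction covers conversion, which is complete. She now needs growth, and plain DMEM/F12 would not provide it.

Question 3. What should she do, and what can she expect?

Answer. She should follow the sheet unchanged, including the standard B-27 and FGF2. After two days she can expect purity to stay high, with roughly four cells per stem cell originally seeded. Clones vary, so she should recount and repeat the stain before dividing the cells among the class. Markers alone do not show that the cells will form tubes.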